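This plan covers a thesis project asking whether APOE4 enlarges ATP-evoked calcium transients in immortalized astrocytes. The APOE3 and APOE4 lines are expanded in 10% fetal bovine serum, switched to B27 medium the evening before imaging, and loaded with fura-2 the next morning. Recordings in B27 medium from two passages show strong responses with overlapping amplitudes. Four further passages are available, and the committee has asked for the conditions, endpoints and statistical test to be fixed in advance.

Conditions. The main comparison will use cells kept in DMEM with 10% serum. Removing serum or its lipoproteins raises APOE3 peaks within minutes, concealing an APOE4 response that is otherwise two to three times larger. This lasts overnight and B27 does not prevent it, so more B27 recordings could simply repeat a false negative.

Acquisition. After loading, cells will be washed three times and rested for 30 minutes in complete medium. The perfusate and the 100 µM ATP solution will contain the same serum lot, at 37°C and pH 7.4. Separate coverslips will receive medium with lipoprotein-deficient serum for five minutes, and half of these will return to complete serum for five minutes before stimulation.

Endpoints. From background-corrected F340/F380, we will report peak rise as the primary endpoint, alongside resting ratio and the fraction of the rise remaining at 20 seconds.

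Inference. We will fit genotype, medium and their interaction, blocking by passage. Support for this effect is limited to a single pair of lines, so we will verify reversal in ours and try a second serum lot.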